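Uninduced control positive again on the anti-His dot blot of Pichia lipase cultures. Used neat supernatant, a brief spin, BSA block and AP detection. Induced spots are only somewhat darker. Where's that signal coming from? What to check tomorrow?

I'd first suspect yeast phosphatase, from carried-over or lysed cells, reacting directly with your substrate. Next come nonspecific antibody binding and real lipase, since AOX1 can leak slightly once glycerol runs out.

Tomorrow, spin at full speed for ten minutes and spot induced, uninduced and parental strain supernatants, plus fresh medium, on three strips. Include 1:5 and 1:25 dilutions, since neat spots can saturate and hide induction. Block, then give one substrate only, one secondary plus substrate, and one the full procedure.

Colour with substrate alone means phosphatase, so heat samples at 95 °C for five minutes or switch to HRP. Colour that needs only the secondary, or appears in the parent with anti-His, calls for more dilute antibody or a casein block. If the parent stays clean, check for leaky lipase on a western.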